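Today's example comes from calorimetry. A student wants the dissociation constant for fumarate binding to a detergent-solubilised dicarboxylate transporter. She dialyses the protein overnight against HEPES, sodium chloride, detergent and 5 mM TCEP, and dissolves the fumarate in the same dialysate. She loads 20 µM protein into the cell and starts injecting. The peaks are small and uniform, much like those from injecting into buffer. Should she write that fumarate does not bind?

A binding measurement reports how well a ligand binds in competition with everything else in the solution. So read her recipe as the protein would. Fumarate offers two carboxylates. TCEP offers three, on flexible arms, and its extra bulk need not fit inside the pocket. At 5 mM it can shut down a dicarboxylate transporter. Matching the buffers minimises mixing heats, but leaves any competitor in place.

For simple competition, apparent Kd = Kd(1 + I/Ki), where I is the additive concentration and Ki its dissociation constant. If I were twenty times Ki, fumarate would seem 21 times weaker, perhaps too weak to detect.

She should dialyse into reductant-free buffer and repeat. If reduction is essential, she can start with β-mercaptoethanol or no more than 0.5 mM TCEP. Then she should add TCEP back in steps, holding pH, sodium and potassium constant, with protein-free blanks and equimolar β-mercaptoethanol as a redox control.

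We know this behaviour from just one transporter, and the binding mode is unsettled. Still, suspect any millimolar additive bearing your ligand's binding groups until you have cleared it.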